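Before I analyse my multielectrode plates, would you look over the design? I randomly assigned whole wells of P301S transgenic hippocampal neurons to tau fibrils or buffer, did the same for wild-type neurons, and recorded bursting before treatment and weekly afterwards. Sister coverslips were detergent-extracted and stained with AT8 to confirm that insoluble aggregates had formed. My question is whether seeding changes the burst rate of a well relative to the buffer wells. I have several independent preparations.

The usual first move is to compare seeded wells with buffer wells, and that is right here.

Extraction becomes a concern when unstained neurons inside a seeded culture are used as unaffected controls. It can remove early AT8 signal, allowing affected cells into the reference group. Support for that pattern is limited, and such designs need their own unextracted pilot. Your reference wells never received seeds, and staining assigns nothing to a group. It only confirms insoluble aggregates, for which extraction is appropriate.

Apply the same burst-detection settings and electrode criteria throughout, blind to treatment. Calculate one burst rate per well per session. Fit a model with treatment, genotype, time and their interactions, accounting for baseline, preparation and repeated measurements of each well. Report the seeded-minus-buffer difference with its confidence interval, and use the wild-type wells to assess whether it depends on the transgene.

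Labs disagree on whether seeding alters network activity, so check consistency across your preparations. State your conclusion at the level of whole cultures.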